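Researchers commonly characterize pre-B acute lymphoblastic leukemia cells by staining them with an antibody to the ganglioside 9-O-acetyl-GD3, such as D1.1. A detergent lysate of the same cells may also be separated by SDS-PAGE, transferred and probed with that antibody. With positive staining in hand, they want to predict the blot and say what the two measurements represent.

Begin with what the antibody binds, which is a glycan. Similar sugars occur on proteins, and their 9-O-acetyl groups can persist through electrophoresis and transfer. A blot can therefore show proteins despite the antigen's lipid name. Expect many bands, including roughly 100 kDa, ascribed to sialylated nucleolin, and 75 kDa, although these sizes come largely from one line.

Cells contain both kinds of carrier, so staining may exceed the ganglioside's contribution by an unknown amount. Test protein candidates by immunoprecipitation followed by glycan-antibody blotting, and measure the ganglioside by lipid mass spectrometry without alkaline treatment.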